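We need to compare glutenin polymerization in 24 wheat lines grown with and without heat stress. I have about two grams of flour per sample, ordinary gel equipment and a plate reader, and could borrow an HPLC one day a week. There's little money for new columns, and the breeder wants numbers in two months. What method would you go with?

I'd measure insoluble glutenin by sequential extraction on the plate reader. It tracks large polymers, needs no column, and 48 samples in triplicate should take about three weeks.

- Extract 50 mg flour three times with 1 mL 50% 1-propanol, spinning and pooling the supernatants. Avoid sonication, which breaks polymers.
- Extract the pellet twice with the same solvent plus 1% DTT for 30 minutes at 60°C.
- Assay diluted fractions by Bradford with solvent-matched standards, since DTT interferes with BCA.

Report insoluble glutenin as a percentage of total extracted protein, plus each line's change under heat. Keep each pair in one batch with a reference flour.

This gives a relative ranking. If you can borrow a size-exclusion column, check eight contrasting samples by HPLC for SDS-unextractable polymeric protein, the standard measure.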